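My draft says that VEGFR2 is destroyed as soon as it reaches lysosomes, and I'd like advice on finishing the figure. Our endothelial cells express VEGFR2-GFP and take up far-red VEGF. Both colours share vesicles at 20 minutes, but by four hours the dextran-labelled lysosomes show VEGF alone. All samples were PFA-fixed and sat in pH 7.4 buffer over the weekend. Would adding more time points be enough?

More time points would share the same ambiguity: intact GFP can go unseen in lysosomes, and a weekend in buffer after PFA does not exclude that. Trapped acidity is a plausible cause, though the evidence is thin.

Repeat the four-hour point in duplicate with fixable dextran. After fixing, permeabilize one sample using neutral PBS plus 0.25 mg/mL saponin for 20 minutes at room temperature. With matched microscope settings and neutral imaging buffer, quantify GFP over background in each sample's dextran compartments. Recovered fluorescence would contradict immediate destruction of the tag. Otherwise, write "not detected" pending antibody staining and protease inhibition.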